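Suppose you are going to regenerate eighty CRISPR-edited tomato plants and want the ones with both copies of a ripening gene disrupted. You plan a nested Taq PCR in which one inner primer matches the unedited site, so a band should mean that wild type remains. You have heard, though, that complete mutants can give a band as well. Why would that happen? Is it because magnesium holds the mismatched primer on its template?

That may be part of it, but the reason isn't settled. What we know is that small indels can amplify from a wild-type primer at the standard 1.5 millimolar magnesium chloride, and that at mouse loci, coming down to 0.8 to 1.0 suppresses most of those near the cut. Perhaps mismatched priming becomes less stable, or perhaps Taq just becomes less active.

You also have temperature to work with. At several plant loci, annealing at 62 to 65 degrees for 16 to 30 cycles is enough in ordinary master mix. Different labs get different results, so for your tomatoes you try both.

Begin by amplifying 400 to 500 bases around the cut at normal magnesium, and confirm the product. Lay a twenty-base inner primer along the protospacer, finishing just before the PAM or on its first base. Then make three first-round controls: wild type, a sequenced mutant with a one-base indel near the cut, and that mutant containing one percent wild type.

Take those through an annealing gradient in master mix, covering the plant conditions I just gave and a point four degrees above your primer's Tm.

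Next to that, build reactions from magnesium-free buffer at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 millimolar. Each 25 microlitres gets 0.2 to 0.5 units of Taq, 0.5 to 1 nanogram of product and 200 micromolar dNTPs. Don't vary the dNTPs, because they bind magnesium. Run 40 to 45 cycles, annealing around or above the Tm. Why such tiny increments? Because at 0.75 you can already lose pure wild type.

If nothing separates your controls, move the primer or sequence the plants. If a condition blanks the mutant and shows the one percent mixture time after time, use it on all eighty, controls included, and sequence the negatives to pick out the frameshifts.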